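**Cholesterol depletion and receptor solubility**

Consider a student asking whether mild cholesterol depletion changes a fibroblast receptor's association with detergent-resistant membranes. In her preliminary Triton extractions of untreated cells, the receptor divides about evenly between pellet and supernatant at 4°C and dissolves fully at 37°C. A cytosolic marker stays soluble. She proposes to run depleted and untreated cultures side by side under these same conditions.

She should keep her design and compare the cultures at 4°C. Cold extraction conceals differences when it leaves nearly all the protein in the pellet, however firmly it is held; an intermediate temperature is then required. This receptor is already partly dissolved in the cold, so its distribution is free to shift either way. She can therefore hold temperature and timing constant, measure background-corrected pellet/soluble ratios in three or more biological replicates, and apply Welch's t-test. The 37°C samples remain a check against aggregation or cytoskeletal binding.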